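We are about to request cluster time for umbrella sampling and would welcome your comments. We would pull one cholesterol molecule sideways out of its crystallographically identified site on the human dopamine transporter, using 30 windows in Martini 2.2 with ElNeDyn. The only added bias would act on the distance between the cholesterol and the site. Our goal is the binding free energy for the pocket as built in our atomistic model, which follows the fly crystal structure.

Control tyrosine Y274 as well. In Martini 2.2/ElNeDyn monoamine transporters, it swings from the core into the membrane and considerably changes cholesterol binding there. The consequence for your free energy remains to be measured, but your windows could end up sampling different pockets.

Hold Y274 inward during equilibration and production in every window. Start by trying a harmonic restraint from its outermost bead to a core backbone bead, using their separation in your model mapped to beads. Check that distance in each window. Request enough time to calculate and report the profile both with and without this restraint.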